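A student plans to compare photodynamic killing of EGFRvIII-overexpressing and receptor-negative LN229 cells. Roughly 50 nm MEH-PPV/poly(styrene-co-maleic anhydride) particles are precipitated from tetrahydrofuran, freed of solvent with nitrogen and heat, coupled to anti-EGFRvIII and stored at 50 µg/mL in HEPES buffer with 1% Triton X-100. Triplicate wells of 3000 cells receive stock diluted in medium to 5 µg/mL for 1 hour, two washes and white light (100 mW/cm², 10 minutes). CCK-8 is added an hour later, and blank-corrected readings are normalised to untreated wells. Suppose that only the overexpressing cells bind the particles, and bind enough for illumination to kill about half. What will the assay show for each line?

Selective binding should give about 50% viability in the overexpressing line and nearly 100% in the negative line, provided the preparation is harmless without light. Is it? The tetrahydrofuran has been removed, but the storage buffer remains. Going from 50 to 5 µg/mL is only a tenfold dilution, leaving 0.1% Triton X-100. This is roughly 1.6 mM, several times its critical micelle concentration, and is a dose routinely used to permeabilise cells. An hour's exposure will destroy membranes regardless of receptor status, and washing cannot reverse that. The untreated wells receive no detergent, so normalisation will not cancel the effect.

To see photodynamic killing, the student needs to exchange the particles into detergent-free buffer and include buffer-only, particles-in-the-dark and light-only controls.

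As planned, both lines will be dead before illumination and unable to reduce the CCK-8 reagent. Both will read close to 0% viability, with no detectable receptor selectivity.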